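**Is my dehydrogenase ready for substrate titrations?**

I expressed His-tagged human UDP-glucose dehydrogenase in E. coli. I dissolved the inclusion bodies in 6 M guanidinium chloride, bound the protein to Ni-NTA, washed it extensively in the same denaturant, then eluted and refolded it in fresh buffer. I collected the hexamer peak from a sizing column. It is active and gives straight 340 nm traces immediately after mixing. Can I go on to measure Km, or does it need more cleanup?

**Best answer**

Yes, you can go on. Extra cleanup matters when this enzyme is purified from E. coli in its folded state. It then holds a host inhibitor, UDP-4-keto-xylose, tightly enough to survive salt washes and gel filtration, giving a lag and misleadingly high Km values. The remedy in that case is an on-column wash with borate at pH 9.2.

Your protein was unfolded in 6 M guanidinium chloride and washed while immobilized. Unfolding destroys the binding pocket, so any noncovalently bound nucleotide went out with the wash, and fresh refolding buffer supplied none. Your straight traces fit that history. A borate step would add nothing.

Run ordinary titrations, varying one substrate across its Km while keeping the other saturating. Use slopes from the first 10% of the reaction, and confirm that rates scale with enzyme concentration. Fit with the Hill equation for NAD+, where slight negative cooperativity is normal. As with any refolded protein, an inactive fraction would lower your apparent kcat, so mention the refolding when you report turnover.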